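Skimming a surface-labelling blot, I'd have said that mouse TMC1 hardly reaches the outside of the cell. It does get there. The biotin label needs exposed lysines, and this protein's are probably pressed against the membrane or held in a salt bridge.

What I take from this reading is that a faint label can reflect how a molecule sits among its neighbours, however much of it there is.

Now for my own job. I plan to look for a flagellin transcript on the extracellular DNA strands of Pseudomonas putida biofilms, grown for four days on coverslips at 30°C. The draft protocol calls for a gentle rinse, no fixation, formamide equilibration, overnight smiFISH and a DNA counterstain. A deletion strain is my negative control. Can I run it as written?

I too need a reagent to reach a target lodged against something else, and occupied sites won't report. For lysines, read RNA bases; for the membrane, read DNA strands. If the strands hold those bases, wild type and deletion will both have dark fibres, and I'll wrongly decide that no transcript is there.

That shielding is real in P. aeruginosa, where native matrix gives little or no signal until it is partly digested with 0.05–0.1 mg/mL DNase I. I can only suspect it in P. putida. With TMC1 one can change the assay, but my cover can be trimmed enzymatically, provided that I leave enough to see.

So I'll add a titration first: 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, for 30 minutes at 37°C before hybridisation, on both strains. Masked RNA should emerge in wild type alone. If it does, I'll settle on the smallest dose that shows it clearly without breaking up the strands.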